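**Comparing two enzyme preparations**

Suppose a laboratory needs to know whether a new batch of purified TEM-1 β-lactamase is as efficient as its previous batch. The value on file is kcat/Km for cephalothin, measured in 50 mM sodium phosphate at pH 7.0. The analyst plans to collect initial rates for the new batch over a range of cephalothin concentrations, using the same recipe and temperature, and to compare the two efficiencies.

The established recipe is appropriate. Buffer choice does become a problem with KPC-2, which phosphate inhibits competitively at pH 7, with an apparent Ki near 7 mM. For that enzyme, concentrated phosphate inflates Km severalfold, and substrate kinetics are better started in 10 mM HEPES with 150 mM NaCl.

The enzyme here is TEM-1, whose cephalothin efficiency hardly changes between 10 and 50 mM phosphate. Both batches are also measured in the same mixture, so any influence of the buffer is shared. Moving to HEPES with salt would roughly double the Km of TEM-1 and spoil the comparison with the filed value.

Measure replicate initial rates at substrate concentrations below and above Km, and subtract the rate without enzyme. Fit v = Vmax[S]/(Km + [S]), divide Vmax by the enzyme concentration to obtain kcat, and calculate kcat/Km with its uncertainty. Record the buffer, its concentration and any salt alongside the result. Keep the 50 mM phosphate, and judge the new batch directly against the old one.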